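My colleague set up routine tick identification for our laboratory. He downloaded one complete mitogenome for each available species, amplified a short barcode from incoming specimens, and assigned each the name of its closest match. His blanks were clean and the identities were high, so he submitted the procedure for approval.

Approval should wait, because a sole reference has nothing to contradict its label. With JN248424.2 representing *Ixodes ricinus*, 16S from *I. acuminatus* can match perfectly and receive the wrong name.

He should obtain several independently identified sequences of his marker for every plausible species, including those without mitogenomes. After aligning the exact barcode region, he should build a bootstrapped maximum-likelihood tree and withhold references lying outside their named species until verified. How often this happens is uncertain, so he should also test known specimens kept out of the database.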